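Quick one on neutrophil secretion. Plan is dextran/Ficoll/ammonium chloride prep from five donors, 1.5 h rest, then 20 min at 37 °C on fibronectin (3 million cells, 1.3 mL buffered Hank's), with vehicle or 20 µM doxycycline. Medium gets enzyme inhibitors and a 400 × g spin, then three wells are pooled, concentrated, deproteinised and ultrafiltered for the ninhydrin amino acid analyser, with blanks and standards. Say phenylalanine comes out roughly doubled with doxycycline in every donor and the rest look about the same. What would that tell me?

It would tell you that doxycycline selectively increases the net release of free phenylalanine from neutrophils adhering to fibronectin. A doubling in all five donors, each compared with their own vehicle wells, would be a convincing effect.

The alternative I'd consider with any supernatant measurement is leakage, since the prep is hard on neutrophils and a drug could add to the damage. But a cell with a broken membrane loses its small solutes together. Neutrophils hold a great deal of taurine and plenty of glutamate and other amino acids, while phenylalanine is a minor part of the free pool. Enough extra lysis to double phenylalanine should therefore raise several other peaks conspicuously. Digestion of protein by spilled proteases would also release a mixture, including leucine, valine and alanine. With the rest of your profile unchanged, cell damage doesn't explain the result.

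Any injury from the dextran, Ficoll and ammonium chloride steps is shared by both arms, because they come from the same cell suspension. The same goes for the inhibitors and the losses during concentration and filtration. The steady amino acids also serve as a useful internal check, since a difference in cell number or sample recovery would have moved them along with phenylalanine.

I'd report the amount per million cells and the doxycycline-to-vehicle ratio for each donor, with a paired analysis. Your n is five, as the three pooled wells make one sample.

Describe the finding as a selective rise in extracellular phenylalanine after 20 minutes with 20 µM doxycycline. The assay measures what accumulates in the medium, so whether the cells export more, take less back up or consume less is the next question to ask.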